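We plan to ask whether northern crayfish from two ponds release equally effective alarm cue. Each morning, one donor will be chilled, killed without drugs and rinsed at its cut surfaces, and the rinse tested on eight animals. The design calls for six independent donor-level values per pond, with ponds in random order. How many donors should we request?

Anesthetic carried into the tanks is the obvious worry, but these donors receive none.

Daily preparation raises another question, since it often reflects a belief that storage erases a signal. When enough signal survives, that belief wastes material. Northern crayfish rinse can stay active for about a month at −20°C, even at one donor per 10 L of working solution, letting three pooled donors replace twelve. Reports are mixed, so anyone relying on frozen stock should check it against water.

That saving requires donors to be interchangeable supplies. Here each is a replicate. However well the rinse keeps, retesting it cannot create another independent donor, and pooling would erase the variation needed to compare ponds.

Request twelve donors, six per pond. Keep their rinses separate, use each within about 3.5 hours, and average its eight responses to give one value per donor.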